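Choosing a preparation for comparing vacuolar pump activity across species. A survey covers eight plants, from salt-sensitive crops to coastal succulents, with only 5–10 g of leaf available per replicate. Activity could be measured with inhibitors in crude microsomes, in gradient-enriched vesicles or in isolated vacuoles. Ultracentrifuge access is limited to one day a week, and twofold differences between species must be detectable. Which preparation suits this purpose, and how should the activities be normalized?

Use crude microsomes with specific inhibitors. They can be made from 5 g of leaf and involve the least species-dependent selection. Tonoplast density and protoplast yield both vary between species, so gradients or vacuole isolation could create a twofold difference by themselves.

Grind in cold, well-buffered medium containing 250 mM sorbitol, EGTA, DTT, PVPP and protease inhibitors. Harvest at a fixed time and check homogenate pH, since some succulents are very acidic in the morning. Clear at 10,000 g, pellet at 100,000 g for 45 minutes, wash once to remove salt and phosphate, and snap-freeze in 10% glycerol. Process one replicate of every species each ultracentrifuge day, so that week and species are not confounded. Six replicates should resolve twofold differences if CVs are around 25 to 30%.

Measure V-ATPase as phosphate release sensitive to 100 nM concanamycin A, with azide, vanadate and molybdate to lower the background. Measure V-PPase as pyrophosphate hydrolysis stimulated by 50 mM KCl.

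Report the activities in these ways:

- Use activity per gram of leaf dry mass as the main comparison, ideally ash-free, because water and salt inflate succulent weights. Record fresh mass and area too.
- Give activity per milligram of microsomal protein alongside it, remembering that thylakoid protein dilutes this unequally. Trust most the differences that hold on both bases.
- Avoid dividing by immunoblot signal, since antibody affinity varies between species.

Spend the first run checking linearity, freezing losses and activity discarded in the low-speed pellet for each species. Also grind each difficult species together with a crop, since less than additive activity reveals extraction damage. Include aliquots of one reference preparation on every assay plate.

Gradient vesicles are better when background swamps the inhibitor-sensitive signal or proton transport needs confirming, provided the band is located for each species. Reserve isolated vacuoles for patch clamping or activity per membrane area in the two or three most interesting plants.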